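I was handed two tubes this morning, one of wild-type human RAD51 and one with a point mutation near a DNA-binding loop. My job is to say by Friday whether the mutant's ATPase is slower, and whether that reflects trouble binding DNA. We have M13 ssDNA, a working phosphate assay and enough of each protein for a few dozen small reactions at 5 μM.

My instinct is to pile on DNA, but wild type slows past its optimum, so I could lose a nearly twofold gap. I need to compare around 3 nucleotides per protomer, meaning 15 μM. I'll run both proteins at 0, 5, 10, 15, 20, 30, 50 and 150 μM nucleotides in 1 mM ATP. Should the mutant peak later, I'll suspect binding or assembly, recheck my concentrations and measure binding directly. Should it peak in the same place but stay lower despite extra DNA, binding probably isn't the problem.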